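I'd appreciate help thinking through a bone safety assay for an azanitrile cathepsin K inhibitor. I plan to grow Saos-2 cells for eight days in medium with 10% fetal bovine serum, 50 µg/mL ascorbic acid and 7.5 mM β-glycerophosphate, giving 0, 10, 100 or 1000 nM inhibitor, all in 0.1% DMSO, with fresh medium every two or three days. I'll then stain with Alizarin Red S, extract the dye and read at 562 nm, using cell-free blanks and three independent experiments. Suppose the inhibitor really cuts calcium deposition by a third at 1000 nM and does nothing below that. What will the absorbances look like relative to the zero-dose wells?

Alizarin Red S binds deposited calcium, so within the reader's linear range, the blank-corrected absorbance of extracted dye is roughly proportional to the mineral present. Eight days might seem short, but Saos-2 cells have high alkaline phosphatase activity and mineralise readily with ascorbate and β-glycerophosphate, so the controls should stain measurably. DMSO is matched across wells and will not skew the comparison.

After subtracting blanks and normalising to each experiment's zero-dose wells, expect about 100% at 10 nM, 100% at 100 nM and 67% at 1000 nM, with some replicate scatter. If the controls read 0.90, for example, the three doses would read roughly 0.90, 0.90 and 0.60.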